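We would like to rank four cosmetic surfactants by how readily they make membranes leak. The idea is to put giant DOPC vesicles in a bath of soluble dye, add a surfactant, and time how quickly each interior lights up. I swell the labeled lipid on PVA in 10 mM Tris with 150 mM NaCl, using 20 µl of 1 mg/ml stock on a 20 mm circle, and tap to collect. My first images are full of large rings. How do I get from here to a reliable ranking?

Start by changing the preparation, because the ranking depends on each membrane being equally exposed. At your salt concentration, DOPC swells into crowded hemispheres that stay joined to the PVA. Tapping, which frees single vesicles in low salt, releases these as dense clusters. Check whether your rings touch in bunches. If they do, neighbors may shield one another from surfactant and dye, so filling times will partly reflect position.

1. Prepare fresh supports by spin coating 5% PVA (molecular weight about 145,000) onto plasma-cleaned glass and drying for 30 minutes at 50°C.
2. Cut the lipid to about a fifth, so that vesicles have room to grow apart. Multiply the area in cm² by 1.3 and divide by the stock concentration in mg/ml to get microliters. Your 3.1 cm² circle needs about 4 µl, spread uniformly.
3. Apply vacuum for two hours or more, then swell for about an hour at room temperature in 1 ml of your saline buffer.
4. Stop tapping. Hold a pipette tip just above the film and gently draw up and return 200 µl. This change and the lower load matter most. Do not sonicate, since a few seconds is enough to produce smaller vesicles with tubules and debris.
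5. Transfer through a cut tip to wells pretreated for five minutes with 3 mg/ml beta-casein.
6. Confirm that you have isolated, unblemished vesicles of around 10–100 µm. The load is a starting value supported only by qualitative imaging. Bunches call for less lipid and fewer knocks, while tubules call for gentler handling.
7. Add dye and follow only single vesicles that initially exclude it. Apply each surfactant at matched concentrations, include a buffer control, and record the ratio of inside to outside brightness over time.

Rank the surfactants by the time taken to reach half the bath's brightness, accounting for vesicles that burst or never fill, and repeat with independent preparations.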